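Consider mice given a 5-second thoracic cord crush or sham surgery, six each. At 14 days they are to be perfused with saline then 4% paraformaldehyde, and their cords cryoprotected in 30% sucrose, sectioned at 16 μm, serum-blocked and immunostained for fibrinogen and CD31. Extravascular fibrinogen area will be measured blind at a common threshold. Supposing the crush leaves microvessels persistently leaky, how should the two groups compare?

Saline perfusion could wash out some of the protein you want to measure, but it mainly clears vessel lumens. Leaked fibrinogen is largely bound to matrix or deposited as fibrin, and paraformaldehyde fixes it before the sucrose and staining steps. Washout would have to be nearly complete to erase the difference, which is unlikely.

The serum block could in principle add antigen or compete for antibody. However, clotting removes almost all fibrinogen from serum, and both groups receive the same block, so any effect should be small.

Fixed lesions also contain autofluorescent macrophages and mouse IgG, which an anti-mouse secondary would detect. Those could add some area, but are unlikely to rival true deposits if you use a non-mouse primary and check your threshold on an injured section without primary antibody.

You should see clearly more extravascular fibrinogen in the crushed cords, concentrated in and around the lesion and outside CD31-positive vessels, with shams near background. Some may remain from the original bleeding, so the area won't measure the leak rate on day 14, but persistent leakage should give the expected difference with this protocol.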